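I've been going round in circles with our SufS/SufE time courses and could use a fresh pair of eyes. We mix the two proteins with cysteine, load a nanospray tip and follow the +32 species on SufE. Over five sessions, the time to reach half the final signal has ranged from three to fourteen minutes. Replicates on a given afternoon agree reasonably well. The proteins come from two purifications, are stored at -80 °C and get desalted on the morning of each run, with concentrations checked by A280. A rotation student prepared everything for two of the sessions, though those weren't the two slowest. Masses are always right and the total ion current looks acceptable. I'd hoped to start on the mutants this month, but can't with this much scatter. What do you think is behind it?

Agreement within an afternoon points to something prepared or set each day. My first suspect is the cysteine and reductant balance, rather than the student.

1. Cysteine stocks oxidise, and desalting leaves variable amounts of any storage reductant, which strips the persulfide. Make cysteine fresh, check it with Ellman's reagent, and desalt the proteins twice.

2. The active protein fraction may vary, which A280 won't reveal. Check SufS cofactor loading by A420/A280, and check SufE for adducts or existing +32 before mixing. Reduce both before desalting, and use one pooled batch.

3. Temperature and pH may drift, especially since ammonium acetate barely buffers near neutrality. Measure the final mixture's pH, particularly with cysteine hydrochloride, and incubate at 25 °C.

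4. The tip can change the reaction through heating and electrochemistry, and adding two oxygens also gives +32. Confirm that DTT removes the peak, and plot the modified fraction of total SufE.

First, sort your five sessions by purification and cysteine age. Then spend one afternoon comparing fresh with aged cysteine, and one prep with the other, fitting each curve to a true plateau.

If the scatter persists, react in a tube, quench timed samples in acid and measure those. You can start the mutants once two sessions agree, running wild type alongside each day and reporting relative rates.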